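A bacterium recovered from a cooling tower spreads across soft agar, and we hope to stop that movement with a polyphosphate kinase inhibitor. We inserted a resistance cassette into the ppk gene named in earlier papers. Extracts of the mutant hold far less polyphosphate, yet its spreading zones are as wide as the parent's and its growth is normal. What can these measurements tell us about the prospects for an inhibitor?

The usual reasoning is that the product fell and movement persisted, so inhibition will fail. Its flaw is that it equates losing one gene with blocking every copy of the enzyme.

Let M be spreading, with arguments showing which of two possible copies remain active. Your experiment estimates

knockout effect = M(A, B) − M(A).

A compound that fully blocks both would give

inhibitor effect = M(A, B) − M(neither).

Subtracting leaves M(A) − M(neither), which you have not measured. Low polyphosphate does not make this term small, because A could contribute little polymer and still control movement. PPK1A plays such a role in Acinetobacter baumannii.

To measure the missing term, find all copies by protein similarity, including PPK2 enzymes, and build single and combined mutants. Match phase and passage, then score spreading regardless of polyphosphate level. Complement any defect. If the genome has only one producer, the term vanishes.

Duplicate PPK1s seem uncommon and results differ among labs, so test your isolate before assuming either outcome.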